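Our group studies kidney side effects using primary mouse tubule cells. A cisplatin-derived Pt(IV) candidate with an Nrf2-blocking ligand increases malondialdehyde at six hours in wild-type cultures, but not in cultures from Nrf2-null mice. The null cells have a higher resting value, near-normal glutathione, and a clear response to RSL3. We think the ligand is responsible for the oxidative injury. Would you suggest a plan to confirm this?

The standard move is to blame whichever payload lost its target, but that assumes both cultures receive equal active drug. Nrf2 loss can restrict cystine import and may slow Pt(IV) reduction, withholding cisplatin and ligand together. A high resting value and a working RSL3 control leave that possibility open. So does normal glutathione, because protein cysteines can be the main reductants.

Run vehicle, candidate, cisplatin, ligand, and the two free payloads together at equivalent doses in each genotype. Use actual cisplatin, since ligand-free Pt(IV) also needs reducing. Injury from cisplatin alone in null cells would point toward a delivery problem.

Put most of your effort into exposure. Harvest before, at, and well after six hours. Measure total cellular platinum for uptake, then calculate DNA-bound platinum divided by total platinum for release. A lower ratio in null cells with similar uptake indicates impaired activation. Matching uptake and ratios support Nrf2-dependent injury.

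Published findings on glutathione's role conflict. Check your candidate by repeating both measurements in wild-type cells given buthionine sulfoximine.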